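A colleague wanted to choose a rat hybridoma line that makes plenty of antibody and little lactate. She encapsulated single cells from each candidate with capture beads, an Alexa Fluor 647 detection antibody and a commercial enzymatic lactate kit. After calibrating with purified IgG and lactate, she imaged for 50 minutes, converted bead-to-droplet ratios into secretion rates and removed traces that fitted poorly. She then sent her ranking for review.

The ranking should wait until she knows that the dye survived. With lactate kit present, mouse B cells can destroy its fluorescence throughout a droplet, which ratios can conceal and purified standards will miss. Removing such traces favors low lactate release, the very trait she wants. Hybridomas may be unaffected, as the evidence covers only mouse B cells with one dye and kit.

She should rerun every line with and without kit, recording whole-droplet brightness at ten-minute intervals. Each cell's percentage loss is 100 × (starting brightness − subsequent minimum) / starting brightness. Her cutoff is the median loss plus three standard deviations among occupied, kit-free droplets. Correctly tracked and stitched droplets above it have unmeasurable IgG and must not count as nonsecretors.

Nearby empty droplets will reveal photobleaching, and cell-free droplets spiked with lactate will test the kit reaction. A purely diagnostic run with 10 mM N-acetylcysteine, supplied 30 minutes ahead and during imaging, should suppress oxidative fading.

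Her revised report should give each line's flagged share and compare its remaining cells' secretion with kit-free values. If fading is common, she should rank antibody output from the kit-free runs.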